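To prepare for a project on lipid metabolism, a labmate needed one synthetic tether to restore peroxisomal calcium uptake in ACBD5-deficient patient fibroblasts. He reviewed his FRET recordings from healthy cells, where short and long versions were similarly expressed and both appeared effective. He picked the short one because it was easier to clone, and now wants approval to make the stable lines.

Compare both tethers in ACBD5-depleted and undepleted cells before making any lines. Healthy cells supply native contacts, so success there may not predict rescue in the patient's cells. Include a non-bridging control in each background, confirm the depletion, and test the construct-by-background interaction over separate transfections.

Also match cells for tether signal on peroxisomes and check their distance from the nucleus, because a linker swap can change both despite similar expression. Choose the construct that restores uptake, then confirm it in the patient fibroblasts. No best spacing has been established.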